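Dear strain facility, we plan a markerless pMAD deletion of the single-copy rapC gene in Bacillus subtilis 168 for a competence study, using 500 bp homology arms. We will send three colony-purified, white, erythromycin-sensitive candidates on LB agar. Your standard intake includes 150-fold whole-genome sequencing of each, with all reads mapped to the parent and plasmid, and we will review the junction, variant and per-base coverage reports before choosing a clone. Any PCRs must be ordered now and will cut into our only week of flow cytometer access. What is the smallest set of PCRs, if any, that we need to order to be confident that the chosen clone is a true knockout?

White, erythromycin-sensitive colonies tell me that the pMAD markers are gone or inactive, but excision can restore the wild-type allele as readily as it leaves the deletion. All three candidates could be revertants, so I need a genotype. What I have to work out is whether a PCR could reveal anything that the sequencing would miss.

At 150-fold depth, a real deletion should give a clean coverage gap and many reads crossing the designed junction. The 500 bp arms may be longer than a read, but the new junction is a single point and is easily spanned. The arms could also carry errors from their amplification, which the variant report will show and a band on a gel would not.

Could the plasmid leave something behind, or could rapC survive elsewhere? Mapping to the plasmid exposes retained backbone, and a duplication raises coverage over the arms. A displaced copy of rapC would still contribute reads to the parental rapC sequence, wherever it sat, so per-base coverage already does the job of an internal PCR. The other rap genes are divergent enough that I would not expect them to fill the gap convincingly. An appreciable wild-type subpopulation would also leave reads there.

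Then there is what the deleted DNA itself carries. The end of rapC overlaps phrC, and a promoter for phrC lies within rapC. Since PhrC influences competence, the chosen endpoints bear on how the phenotype is interpreted. That is a property of the design, though, and no genotyping PCR would add to the exact endpoints in the reports.

Order no PCRs. I am highly confident that your planned review will identify a true knockout by its exact junction, absent rapC coverage and lack of backbone. During that review, check that the endpoints spare phrC and its promoter within rapC, since losing either risks a competence effect beyond that of RapC loss.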